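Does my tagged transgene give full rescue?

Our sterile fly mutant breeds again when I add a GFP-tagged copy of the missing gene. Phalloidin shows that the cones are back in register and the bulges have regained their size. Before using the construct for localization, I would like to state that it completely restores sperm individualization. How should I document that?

Best answer: Progeny come from whichever cysts succeed, and phalloidin signal comes from actin cones whether or not they leave separated sperm behind. A partial rescue can therefore restore breeding, alignment and bulge size while roughly half the cysts still fail entirely. Nobody can give you good odds on that, as the evidence is sparse, so "complete" needs transmission electron microscopy.

Decide first how far from wild type you will allow the rescue to be. Then prepare testis cross-sections from several rescued males and matched wild-type controls at two to four days of age. Find mature cysts by their central location and differentiated mitochondria, including a dense major derivative. Your controls reveal how often unfinished cysts meet that description.

On the first pass, count cysts in which several axonemes share cytoplasm, which marks failed enclosure. On the second, count those with uncleared cytoplasm, even around individually enclosed spermatids. Convert both counts to fractions per male. Claim complete rescue only if both meet your limit. Without sections, claim restored fertility and cone organization.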